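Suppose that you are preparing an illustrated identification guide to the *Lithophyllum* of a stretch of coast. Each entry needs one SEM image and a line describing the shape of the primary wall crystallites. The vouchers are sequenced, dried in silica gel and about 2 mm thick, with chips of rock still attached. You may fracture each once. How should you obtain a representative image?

Misnamed vouchers are the usual fear with a guide, but sequencing covers that. The harder matter is the word "representative", which assumes that a structure looks alike throughout the body. Where it does not, a typical field shows the commonest appearance, which need not be the diagnostic one.

Most of a thick crust is perithallus, whose primary crystallites often look ragged or granular even when the specimen has regular rhomboids elsewhere. The epithallus is seldom much better. Dissolution and recrystallization have been suggested as the reason, but not demonstrated. A field chosen at random could therefore put "granular" under a species with plates, and mislead everyone who uses the guide.

Take the image in the hypothallus. Fracture vertically, and at low magnification find the cells growing directly on the rock. If they are damaged, use the prostrate cells covering a buried conceptacle. Magnify a boundary between neighbouring filaments and photograph the outermost wall layer face-on, looking for thin rhomboids about 0.3–0.4 µm across. Laboratories disagree about this tissue difference, so check it by viewing the perithallus of the same fracture. Confirm the hypothallial shape in several cells, and name the tissue in every caption.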